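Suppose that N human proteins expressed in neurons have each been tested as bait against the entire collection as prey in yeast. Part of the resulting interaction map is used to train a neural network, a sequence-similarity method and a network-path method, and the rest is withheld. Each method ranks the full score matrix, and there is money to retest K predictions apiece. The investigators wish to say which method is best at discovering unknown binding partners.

Start from what the screen tests. There are N self-pairs, of which S interact, and N(N−1)/2 pairs of different proteins, of which E interact. Dividing the two base rates gives

R = (S/N) / (E/[N(N−1)/2]) = S(N−1)/(2E).

Homodimers are common and any particular partnership is rare, so R can reach the tens. Compute it for this map.

If a top list contains m self-pairs with precision p, and its other entries have precision q, then

overall precision = (m/K)p + (1−m/K)q.

Only q concerns partners. Since p starts from a base rate R times higher, a method can win just by having a large m. Retesting obeys the same equation, because real homodimers confirm. Counting distinct proteins does not help, as m self-pairs cover m proteins. The procedure follows.

1. Count self-pairs among each method's top predictions, withheld hits and confirmations. If all lists have few, top-K precision will change little.
2. Force m to zero. Remove the diagonal and training pairs from the candidates, and self-interactions from the withheld positives. Take a new top K and recompute precision and precision-recall area. In per-protein rankings, exclude the protein itself. This comparison matters most.
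3. Assess p separately, against random self-pairs and self-pairs ranked by training degree, since self-interacting proteins tend to have more partners.
4. Hubs can inflate q, so compare with a degree-product baseline, stratify by degree and look for clustering in a few families.
5. Retest the masked lists beside positive and random reference pairs. Report positives/(positives + negatives) by pair type, with counts and confidence intervals, listing failed tests and autoactivators separately.

Claim better partner finding only if the lead survives masking. Otherwise, credit it to homodimer prediction. There is too little evidence to say that neural networks generally favor the diagonal, or how far precision will fall, so measure both here.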